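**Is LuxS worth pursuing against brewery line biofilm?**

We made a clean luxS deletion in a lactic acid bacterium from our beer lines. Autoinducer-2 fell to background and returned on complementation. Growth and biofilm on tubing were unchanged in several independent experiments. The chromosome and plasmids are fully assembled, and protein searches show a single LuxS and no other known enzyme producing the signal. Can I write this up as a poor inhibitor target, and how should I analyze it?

Yes, provided your biofilm measurements are precise enough to exclude a useful effect.

The time to distrust such a result is when the organism has another copy of the enzyme. The deleted copy may make most of the measurable product while its relative controls the phenotype. Polyphosphate kinase in Acinetobacter baumannii behaves this way: loss of PPK1B reduces the polymer, but it is loss of PPK1A that reduces biofilm. The evidence for that is narrow and labs do not all agree, so the sensible check is to search your own strain by protein similarity.

You already have, and your finished assembly contains just one enzyme for the reaction. Deleting it removed everything a selective LuxS inhibitor would act on. Proceed with the standard analysis.

1. Verify that the parent, deletion and complemented strains were compared at similar passage numbers, in the same medium and on the same tubing.

2. Subtract the uninoculated blanks, and make sure the readings lie within the assay's working range.

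3. Average the technical replicates so that each independent culture contributes one value.

4. State the smallest biofilm reduction that would justify an inhibitor for your cleaning program.

5. Fit biofilm = strain + experiment day, and obtain the deletion-minus-parent difference with its 95% confidence interval. If the interval excludes the reduction you specified, you have an informative negative result. If it is too wide, add independent cultures.

6. Present the signal and growth data alongside the biofilm data. They show that the deletion removed the activity and that growth differences do not explain the comparison.

7. Limit the conclusion to this strain, this surface and this endpoint, and mention the genome search in your methods.

If the interval is tight, you can retire LuxS as a biofilm target for this isolate without building any more strains.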